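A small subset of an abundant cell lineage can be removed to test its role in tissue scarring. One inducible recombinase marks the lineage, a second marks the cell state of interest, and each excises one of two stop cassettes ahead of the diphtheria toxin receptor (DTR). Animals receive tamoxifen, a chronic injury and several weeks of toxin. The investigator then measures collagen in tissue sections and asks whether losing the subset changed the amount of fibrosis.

A hasty comparison with animals lacking the lineage driver can understate a benefit or make harmless ablation seem damaging. That control is attractive because it matches the subset driver's knock-in. However, the lineage driver removes its stop across an entire cell population. Slight read-through of the remaining stop may then expose many cells to repeated toxin injury, which the control never experiences.

1. List the cells that each driver alone leaves behind one stop. Estimate unwanted killing as population size × fraction recombined × probability of lethal leak. If leak is unmeasured, suspect the largest population.
2. Choose the controls, which is the most important decision. Ideally, use each single driver with DTR, plus both drivers without DTR. If only one group is possible, use littermates with the broad lineage driver and DTR.
3. Give all groups identical tamoxifen, toxin and injury schedules. Omitting either tamoxifen or toxin conceals the artifact.
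4. Score fibrosis by region as well as overall. In liver, CCl4 mainly injures pericentral zone 3, so periportal or midlobular fibrosis found only in carriers of the broad driver and DTR suggests an artifact.
5. Before the main experiment, pilot the full schedule in that control genotype without the injury agent, with and without toxin. Measure cell death, collagen and an injury marker such as ALT. A dark reporter does not exclude leak, because very little receptor can sensitize a cell.
6. Select the shortest course that depletes the target with little background damage. Revalidate before going beyond four weeks, and change systems if background approaches the expected effect.

The supporting evidence is limited and qualitative, and read-through remains a proposed explanation, so the pilot is a precaution. Background may be mild enough to leave a benefit detectable. Report that the single recommended control leaves the subset driver's knock-in and recombinase effects unmatched. Its priority may change with brief dosing, similarly sized driver populations or a construct shown to be functionally tight.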